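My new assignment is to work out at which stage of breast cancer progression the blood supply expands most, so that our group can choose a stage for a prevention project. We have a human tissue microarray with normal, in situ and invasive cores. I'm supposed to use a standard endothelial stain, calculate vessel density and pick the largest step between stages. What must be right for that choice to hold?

First I must establish whether the stain finds the capillaries inside normal lobules. These can be CD36-positive with neither CD31 nor von Willebrand factor detectable. Invasive carcinoma vessels have CD31 and little CD36, and those around ductal carcinoma in situ span both patterns. A change in markers could therefore pass for vessel growth and send us to the wrong stage.

Since laboratories disagree in what they find, I'll stain spare sections for CD36, laminin and CD31, with both ordinary and more sensitive CD31 detection. To call something a CD36-only vessel, I'll require surrounding laminin and at least one further sign: a lumen, lined-up red cells or continuity with a CD31-positive vessel. Fat cells don't count, and pericytes belong with their vessel.

My provisional choice is to score vessels with either marker and tabulate the marker combinations by stage. I'd change my mind if one CD31 condition picked up virtually all verified capillaries, in which case I'd use it across the array. I won't nominate a stage until that comparison is done.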